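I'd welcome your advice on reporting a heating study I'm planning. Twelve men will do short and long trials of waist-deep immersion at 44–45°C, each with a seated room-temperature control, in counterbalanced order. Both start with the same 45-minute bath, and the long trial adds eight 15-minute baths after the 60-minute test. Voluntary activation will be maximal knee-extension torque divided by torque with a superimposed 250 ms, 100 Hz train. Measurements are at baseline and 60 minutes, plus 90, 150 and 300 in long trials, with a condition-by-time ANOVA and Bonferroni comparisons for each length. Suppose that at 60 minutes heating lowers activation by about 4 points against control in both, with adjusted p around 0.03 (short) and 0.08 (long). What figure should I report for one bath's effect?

I'd report a drop of about 4 percentage points, pooled across both trials, with its 95% confidence interval. Up to 60 minutes the protocols are identical, so you've measured one bath's effect twice in the same men and got the same estimate. Does 0.03 versus 0.08 suggest disagreement? No, a little extra scatter would do that, as could a heavier Bonferroni correction across the long trial's extra time points. So I'd take each man's heating-minus-control change from baseline to 60 minutes, average his two values, and calculate the interval and test from those twelve numbers. Specify that analysis now, and show the two separate estimates alongside it.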